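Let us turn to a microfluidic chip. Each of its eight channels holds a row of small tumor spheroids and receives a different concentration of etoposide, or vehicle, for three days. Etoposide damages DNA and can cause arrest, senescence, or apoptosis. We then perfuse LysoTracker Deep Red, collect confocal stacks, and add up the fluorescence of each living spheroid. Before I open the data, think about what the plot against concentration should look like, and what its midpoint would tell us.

Deep Red gathers in the living outer layers of a spheroid, so the summed signal measures how much viable tissue is there. Putting the spheroid on a chip does not change that.

Many of you will have drawn a hill, reasoning that senescent cells are rich in lysosomes. But a total is mean brightness multiplied by size. Arrest nudges brightness upward while the controls keep growing, and the size difference wins. Your curve should head downhill, and it can do so at doses severalfold below obvious death.

So subtract background, sum each stack, and divide by the vehicle average. Fit a falling sigmoid, or two falling steps if growth stops well before killing starts. The dose halfway down each step is its EC50, and you should read it as you would an ATP viability result.

The evidence comes from a handful of short drug treatments, so check your chip by recovering spheroids and measuring ATP. Look for EC50 agreement within about twofold, and be more cautious with long exposures or drugs that act on lysosomes.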